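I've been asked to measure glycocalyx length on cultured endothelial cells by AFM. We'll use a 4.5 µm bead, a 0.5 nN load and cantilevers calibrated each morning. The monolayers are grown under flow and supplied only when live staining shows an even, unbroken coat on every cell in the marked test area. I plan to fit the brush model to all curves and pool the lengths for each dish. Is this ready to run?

The obvious worry is a wrong spring constant, but daily calibration covers that. What makes me pause is that I'll be imposing one structure on every measurement. When an imposed structure is wrong, the adjustable numbers shift to compensate. Models of reaching that hold noise constant probably mistake some planning noise for execution noise in this way, while still matching average learning.

For that to hurt me, some spots would have to lack a brush. On excised arteries they do, and the fit reads them as short brushes on stiff cells, so curves must be classified, coverage reported separately, and length taken only from covered sites.

But my test areas are coated throughout. There are no bare spots to misread, and so nothing to classify. I'll run the plan as written, fit every curve, and report one pooled length per dish.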